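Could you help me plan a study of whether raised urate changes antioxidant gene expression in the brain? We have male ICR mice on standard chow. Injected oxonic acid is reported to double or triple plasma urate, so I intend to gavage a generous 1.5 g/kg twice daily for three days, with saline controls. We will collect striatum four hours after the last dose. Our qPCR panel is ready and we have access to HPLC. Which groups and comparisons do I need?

First establish that urate rises. In ICR mice on standard chow, your regimen can leave plasma urate near saline levels at four hours, apparently because uricase inhibition is incomplete. Injection results do not scale to gavage, so unchanged expression could simply mean unchanged urate.

1. Add 1.5 g/kg inosine to each dose. Expect only about 120 µM, the bottom of the normal human range. A precursor is not always necessary, since oral potassium oxonate alone at 250 mg/kg daily for seven days can raise urate in male Kunming mice. If you try that alternative, check for the kidney injury that can accompany it.

2. Pilot saline, inhibitor alone, inosine alone and the combination. Sample at roughly one, two, four and eight hours after the last dose to distinguish a missed peak from no effect. Evidence for each strain is thin and laboratories get mixed results, so let your pilot set the regimen and collection time.

3. Dilute plasma immediately in ice-cold 5% perchloric acid and measure within a day. Make urate stock fresh at about 0.5 mg/mL, because alkaline stocks at 5 mg/mL can crystallize during long refrigeration.

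4. Start with an upper standard near 300 µM, where 1 µg/mL equals 5.95 µM. Make sure saline and inhibitor-only samples are quantifiable, and adjust both ends after the pilot.

5. Measure urate in the striatum itself. The combination can raise plasma urate without raising tissue urate. Collect tissue while exposure persists, since plasma returns toward baseline over one to three days after dosing stops.

6. For gene expression, compare the combination with inhibitor alone, which is your background control. Compare inosine with saline to check for the precursor's own effects.

Interpret the qPCR results as a response to brain urate only once you have confirmed that brain urate increased.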